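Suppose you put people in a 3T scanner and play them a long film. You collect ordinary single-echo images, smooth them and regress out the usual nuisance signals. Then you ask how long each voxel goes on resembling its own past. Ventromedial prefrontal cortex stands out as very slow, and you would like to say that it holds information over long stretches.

Now, that tissue sits right above the sinuses. Which way should bad signal push your estimate? Most people say downward, because they picture white noise. But smoothing averages much of that away. Think about slow drift instead. It raises a voxel's standard deviation and makes successive samples more alike. That explanation is untested, but it shows how your worst voxels could look slowest.

So divide each voxel's original mean by its temporal standard deviation. That's tSNR. Fit about 100 seconds of autocorrelation with a·exp(−bt) + c, and find when it hits 0.1, which is ln[a/(0.1 − c)]/b. Flag it if c is 0.1 or more.

Plot those times against tSNR. Labs get mixed answers here, so look for yourself, and try other smoothing and filtering.

Here is the part to remember. Regress out tSNR, do the same in an independent dataset, and correlate what's left. Agreement gives you structure worth studying, though artifacts can replicate too. Then see whether the region still outlasts visual cortex at matched tSNR, and trust that ordering over the seconds.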